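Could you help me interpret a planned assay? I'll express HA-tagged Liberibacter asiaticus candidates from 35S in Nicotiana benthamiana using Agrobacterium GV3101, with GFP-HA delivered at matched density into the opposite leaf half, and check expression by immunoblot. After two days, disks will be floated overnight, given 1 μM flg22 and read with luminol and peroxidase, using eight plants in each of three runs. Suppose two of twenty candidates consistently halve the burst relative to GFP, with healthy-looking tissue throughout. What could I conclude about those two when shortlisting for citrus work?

The main thing to weigh is that these leaves are not naive. Agrobacterium and the infiltration itself can alter defence responses, and two days of 35S expression adds a burden, so could the system alone make a protein look suppressive? For that to happen, the disturbance would have to be greater on the candidate side. Your GFP-HA half receives the same strain at the same density, with the same promoter, tag and timing, in the same leaf. Any general priming or dampening is therefore already in the baseline against which you measure the halving.

The rest of the result would point the same way. Eighteen other candidates would have gone through identical handling without that consistent effect, which is hard to square with a general consequence of expressing Liberibacter proteins. Healthy tissue argues against a weak burst from dying cells, and floating the disks overnight lets the wound response subside. A twofold reduction that recurs in three runs of eight paired plants is also well beyond what leaf variation or chance among twenty candidates should produce. Compare total luminescence within each leaf, treating the plant as the replicate and the run as a block.

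The assay measures one early immune output, so it won't tell you where the proteins act between flg22 perception and ROS accumulation, or how much they contribute to infection. Those are the questions for the next stage. Use the immunoblots to mark any poorly expressed candidates as untested rather than negative.

You could conclude that these two proteins, when expressed in N. benthamiana, suppress the flg22-triggered ROS burst by about half. That makes them good candidate suppressors of pattern-triggered immunity, and I would put both at the top of the citrus shortlist.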